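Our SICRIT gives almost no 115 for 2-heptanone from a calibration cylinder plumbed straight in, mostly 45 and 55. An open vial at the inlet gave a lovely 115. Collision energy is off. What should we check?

My best bet is that the cylinder gas is too dry. The open vial came with room air, whose moisture lets the plasma make protonated water clusters that ionize ketones gently. In dry gas, an ion at m/z 29, probably N₂H⁺, can take over. Nitrogen holds its proton so weakly that the transfer releases enough energy to break 2-heptanone into 45 and 55, even with collision energy off.

To check, scan a blank from about m/z 10. Water clusters at 37 and 55 indicate humid chemistry, while 29 with 30 and 32 indicates dry. Then hold the open vial's conditions as your reference and run the cylinder into a tee that also draws in room air, roughly half and half. If 115 rises despite the dilution, dryness is very likely the cause. For calibration, bubble clean nitrogen or zero air through LC-MS grade water and add it downstream of the cylinder, aiming for about 30 to 50% relative humidity in the mix. Allow about ten minutes to settle, and humidify up to three quarters of the flow if needed. Keep the standard itself out of the bubbler, since you would lose ketone to the water, and correct for the dilution.

Next, check the plumbing. The MS draws its own flow through the source, often around a litre per minute, and a sealed connection can push the source above or below atmospheric pressure. Supply a slight excess and vent it through an open tee to extraction, confirming outflow with a flow meter. If the vent alone restores 115, pressure was the problem.

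If fragments persist, lower the plasma voltage in 100 V steps while keeping the discharge stable, then reduce the cone or fragmentor voltage and inlet temperature. These are less likely culprits if the vial ran at the same settings. Should 115 stay weak with few fragments left, compare the certified concentration with a freshly made bag standard, because neat headspace is vastly stronger than a typical cylinder. Run a blank too, as 45 and 55 can both be background, with 55 also being a water cluster.

Once it works, match the humidity of standards and samples, and log the ratio of 115 to 45 daily to catch a bubbler running dry.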